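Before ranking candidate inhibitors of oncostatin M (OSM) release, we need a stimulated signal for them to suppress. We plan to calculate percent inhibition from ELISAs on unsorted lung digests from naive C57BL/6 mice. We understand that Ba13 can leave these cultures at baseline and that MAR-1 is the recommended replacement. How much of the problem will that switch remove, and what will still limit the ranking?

Expect the switch to fix the main obstacle, which is having no response to inhibit. At 1 µg/mL, MAR-1 induces OSM, IL-4 and LIF in these digests without priming or enrichment, while Ba13 leaves them at control levels. Switching will neither remove basal OSM nor identify the cells that a compound acts on.

1. Digest perfused, minced lung in supplemented DMEM with collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL) at 37°C for 45 minutes. At 30 minutes, use an 18-gauge needle to break up the fragments.
2. Strain at 70 µm, lyse erythrocytes, and count basophils and other FcεRIα-positive cells by flow cytometry, because mast cells also carry MAR-1's target.
3. Dispense one million cells in 200 µL of serum-containing DMEM per well of a 96-well plate, so that wells are comparable.
4. Reserve the first digest for a check, because outcomes are not uniform across labs. Compare MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and a higher dose, and matched isotypes, reading IL-4 and OSM at 3 hours. Ba13 is acceptable at a dose that works. If both antibodies fail, investigate basophil numbers, viability and the ELISA.
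5. For screening, add compound or vehicle, followed by MAR-1 at 1 µg/mL. Give every treatment its own isotype and unstimulated wells, since a compound might shift the baseline.
6. Collect at 3 hours, when background is lower than at 24. Require IL-4 and OSM above isotype in stimulated vehicle wells, and check viability so that killing is not scored as inhibition.
7. Subtract isotype OSM from stimulated OSM to get net release. Percent inhibition is 100 × (1 − net release with compound / net release with vehicle). An ineffective stimulus puts the denominator near zero and makes the ranking meaningless.

Rank the compounds as inhibitors of MAR-1-induced release from whole digests, and reserve claims about basophils for depletion or purification experiments.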